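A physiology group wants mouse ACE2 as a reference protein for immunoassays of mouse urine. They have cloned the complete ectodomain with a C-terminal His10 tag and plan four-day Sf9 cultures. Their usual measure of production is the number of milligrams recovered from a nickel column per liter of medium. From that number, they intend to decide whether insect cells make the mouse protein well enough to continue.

A quick reading of a low number would blame the cells for protein they may have made perfectly well. To see why, follow a molecule from secretion to the column.

It enters the medium tagged, then spends hours or days among active ACE2 molecules. These are zinc carboxypeptidases, and the tag sits at the end they attack. If S is the amount secreted and f is the share retaining a usable tag, nickel can recover at most S × f. One measurement cannot separate two unknowns, which leads to the following procedure.

1. Observe each separately. An ACE2 antibody that recognizes the mouse protein follows S on a blot of pilot medium, while anti-His follows S × f. Strong and weak signals, respectively, imply a small f. Two weak signals point to a small S.

2. If f is small, suppress catalysis during culture, since nothing added at harvest replaces missing residues. In human ACE2, the pocket-blocking change T371W does so and delivers some 10 mg/L. An immunoassay reference needs no activity, so align the proteins and put tryptophan at the corresponding mouse position. Neither the trimming nor the cure should be assumed for mouse, so repeat the blots on the mutant.

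3. Reserve chelation for when active enzyme is required. With the human protein, 1 mM EDTA at infection keeps f high but leaves only 1 mg/L or less. Activity returns on diluting out EDTA and assaying with 10 µM zinc chloride. Give the mutant no EDTA.

4. Infect cells at 2 million/mL with about 20 mL of P2 baculovirus per liter, and stop at 96 hours or when S × f peaks. Capture filtered medium on EDTA-resistant nickel resin. Wash in 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole, then elute at 300 mM imidazole.

5. Because the protein has been altered, verify its dimer by gel filtration with light scattering, and compare its fluorogenic activity and immunoassay response with wild type.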